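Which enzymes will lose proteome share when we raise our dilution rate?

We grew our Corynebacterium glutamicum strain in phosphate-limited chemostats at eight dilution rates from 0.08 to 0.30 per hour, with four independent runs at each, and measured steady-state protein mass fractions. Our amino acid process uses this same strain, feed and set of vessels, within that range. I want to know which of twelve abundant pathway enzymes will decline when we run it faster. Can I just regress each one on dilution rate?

Yes, an ordinary regression on your own data is the right analysis.

Slopes from a single study cause trouble when they are taken to describe how genes respond to growth in general. They reflect that study's conditions and errors, and often change sign elsewhere. For a general question, you would fit several datasets separately and average their slopes by precision.

But your process uses the very strain, feed and vessels that you measured. The response peculiar to phosphate limitation in your system is what you want to know. Averaging in carbon-limited or batch cultures could erase real regulation that your process will experience, and your independent runs already let you estimate the noise.

1. Keep the mass fractions, since your question concerns share of the proteome. At steady state, take the growth rate μ to equal the dilution rate.

2. Confirm that each enzyme was quantified across the range. Look into any missing value before deciding that it means zero.

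3. For each enzyme, fit ln(fraction) = a + kμ, using one point per independent culture. Average repeat injections beforehand.

4. Plot the residuals against μ and run order. If the response bends, compare the replicate means at the rates you are considering instead of forcing a line.

5. Report k with its 95% confidence interval. With 32 independent points, that is about k ± 2.04 × SE, where SE is the slope's standard error. If you want formal tests for all twelve enzymes, apply a Holm correction.

6. Convert the planned increase Δμ into a fold change with exp(kΔμ), and do the same for the interval's ends.

Enzymes whose fold-change intervals lie wholly below one are those you should expect to decline. Label the estimates as applying to this feed between 0.08 and 0.30 per hour, and measure again if you change the limiting nutrient.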